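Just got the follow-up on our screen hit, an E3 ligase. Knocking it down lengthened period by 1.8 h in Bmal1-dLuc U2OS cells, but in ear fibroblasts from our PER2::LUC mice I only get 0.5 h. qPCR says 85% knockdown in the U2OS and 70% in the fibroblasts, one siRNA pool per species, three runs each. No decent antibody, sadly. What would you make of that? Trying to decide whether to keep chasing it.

I'd give it one more focused round. The direction agrees, and 0.5 h is encouraging if it appeared in all three runs. Incomplete knockdown is my first guess for the gap: 70% leaves twice as much transcript as 85%, which can be plenty for an enzyme.

1. Rule out an off-target effect in U2OS first, since each result rests on one pool. Test three or four individual siRNAs at 5 to 10 nM, then rescue with resistant cDNA alongside a catalytically dead version.

2. Titrate the U2OS pool down to 70% knockdown. If the effect drops to about 0.5 h, depth is enough to explain it. CRISPR with two guides, checked by sequencing, gets you deeper loss in fibroblasts without an antibody.

3. If the gap persists, put Bmal1-dLuc into wild-type ear fibroblasts and compare them with PER2::LUC at matched knockdown. The fusion alters PER2 itself, which could matter if your ligase acts on PER or CRY. A larger effect in wild-type cells implicates the reporter line, while a small one in both suggests species or cell type, perhaps a compensating paralog.

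Keep going if independent siRNAs agree and the rescue works, even if the mouse effect stays small. Drop it if only one siRNA lengthens period despite similar knockdown.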